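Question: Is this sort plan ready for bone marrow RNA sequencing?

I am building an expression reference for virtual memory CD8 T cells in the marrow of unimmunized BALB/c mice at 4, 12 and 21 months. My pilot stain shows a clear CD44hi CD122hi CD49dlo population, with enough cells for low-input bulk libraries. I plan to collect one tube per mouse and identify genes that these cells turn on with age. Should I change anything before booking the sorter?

Best answer: That gate can contain two cell types whose proportions shift with age. In C57BL/6 spleen, Ly49− virtual memory cells keep accumulating, whereas Ly49+ regulatory CD8 T cells peak in middle age and then decline. A bulk library averages them, so a change in composition can look like gene regulation. Aging regulatory cells also increase NK receptor transcripts such as Klrk1, which you could assign to the wrong cells. The essential change is to collect two tubes per mouse, separated by Ly49.

1. Put anti-Ly49C/F/I/H, clone 14B11, on a channel of its own. Antibodies to Ly49A and Ly49G2 will catch some cells that it misses.
2. Select live, single CD3+ CD8β+ lymphocytes, followed by CD44hi cells and then CD122hi CD49dlo cells.
3. Place the Ly49 threshold using naive CD8 cells to show background and NK cells to show positive staining.
4. Sort Ly49− and Ly49+ cells separately at all three ages. Build your virtual memory reference from the Ly49− libraries, and analyze the others alongside them.
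5. Fix a small portion of each fraction and stain for Helios, which should be much more common among Ly49+ cells. Foxp3 will not identify these regulatory cells.
6. Record each animal's Ly49+ proportion, f. Its virtual memory frequency is the original gate frequency × (1 − f). Give absolute numbers too, such as cells per femur.
7. Allow extra animals in the oldest group, since mice beyond 20 months vary widely.

Label the Ly49+ libraries as enriched for regulatory cells, because they will include Helios− cells of unresolved identity.

Results from different laboratories are mixed, Ly49 receptors differ among strains, and marrow may not resemble spleen. Repeat your pilot with Ly49 and Helios, including a C57BL/6 spleen for reference. If many Helios+ cells remain in your Ly49− fraction, investigate antibody coverage before using the aged cohort.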